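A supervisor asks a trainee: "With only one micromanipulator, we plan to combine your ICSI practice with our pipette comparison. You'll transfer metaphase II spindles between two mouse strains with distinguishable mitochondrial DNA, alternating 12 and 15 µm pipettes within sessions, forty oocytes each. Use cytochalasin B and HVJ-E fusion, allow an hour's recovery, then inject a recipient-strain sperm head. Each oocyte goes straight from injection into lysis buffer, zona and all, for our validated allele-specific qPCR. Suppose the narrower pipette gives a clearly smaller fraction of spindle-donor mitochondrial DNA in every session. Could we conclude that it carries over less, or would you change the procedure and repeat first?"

The measured quantity is donor mitochondrial DNA as a fraction of all mitochondrial DNA in the tube. A misleading result would require something other than carryover to change that fraction differently for the two pipettes.

The added ICSI step is the first candidate. A sperm head may bring a few mitochondria, but these are of the recipient strain, and even a whole sperm contributes negligibly beside an oocyte's hundred thousand or more copies. A trainee's injection may spill cytoplasm or damage the oocyte, and could remove some of the donor mitochondria clustered near the spindle. However, injection normally avoids the spindle, and alternating pipettes spreads both mishaps and improving skill across the groups. Sperm also triggers activation, but immediate lysis leaves no time for second polar body extrusion, selective replication or segregation.

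Cytochalasin B softens the cortex and affects how much cytoplasm pinches off with the spindle, but it is common to both groups and belongs to the procedure being compared. HVJ-E is an inactivated viral envelope and supplies no mouse mitochondrial DNA. An hour's recovery is too short for appreciable turnover of either genotype.

Lysing with the zona includes anything trapped beneath it. A remaining first polar body adds only a little recipient DNA, regardless of pipette. An unfused karyoplast would be counted as though it had entered the oocyte, but failed fusion is visible at injection, and its donor DNA is still what that pipette carried. Finally, the assay is validated, and a clear difference in the same direction in every session is hard to attribute to measurement noise or oocyte batch.

There is little risk that the combined procedure has produced the difference. The result would support the conclusion that the 12 µm pipette carries over less donor mitochondrial DNA at transfer, with no need to change the procedure and repeat.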